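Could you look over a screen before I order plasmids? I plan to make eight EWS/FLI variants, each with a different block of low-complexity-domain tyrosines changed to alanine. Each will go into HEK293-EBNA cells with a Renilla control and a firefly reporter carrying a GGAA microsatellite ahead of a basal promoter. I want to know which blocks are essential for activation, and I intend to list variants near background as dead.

Add a reporter carrying about 1.6 kb of native NR0B1 promoter, including its microsatellite and transcription start site. Run all eight variants on both reporters beside wild type, empty vector and an EWS-domain deletion at comparable protein levels, and score each reporter separately. The tyrosine mutant DAF looks nearly dead on the isolated repeat yet matches wild type on this promoter, while being partly active in sarcoma cells. Yours may or may not do likewise. List nothing as dead from the repeat alone, and nothing as fully functional from the promoter alone.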